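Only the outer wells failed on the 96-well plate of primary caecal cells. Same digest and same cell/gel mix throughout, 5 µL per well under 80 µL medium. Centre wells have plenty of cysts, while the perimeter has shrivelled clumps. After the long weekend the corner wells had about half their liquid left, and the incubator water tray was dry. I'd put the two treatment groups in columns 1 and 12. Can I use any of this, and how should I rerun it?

The treatment comparison is lost, I'm afraid, because both groups sat in the columns that dried out. Evaporation is almost certainly the cause: losing half the liquid roughly doubles the concentration of salts and drug, so even surviving edge wells aren't interpretable. The centre shows that your digest and gel mix were fine. If those wells are untreated and kept their volume, passage them for the rerun, or use a fresh prep if you need first-passage cells.

Refill the tray with sterile water and give someone the job of checking it weekly and before holidays. Use only the inner 60 wells, and fill the outer 36 with 200 µL of sterile PBS or water. Keep the 5 µL domes, but plate them promptly so they don't dry, and raise the medium to 100 to 150 µL. Feed every two to three days, using 200 µL before a long weekend, and keep the plate away from the door.

Spread the treatments and vehicle controls across the inner wells in a randomised or alternating layout, with four to six wells each, and image them before dosing so each has its own baseline.

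Include a couple of medium-only wells and measure their volume at the first feed. If they've lost more than about 10%, put the plate in a loosely lidded box with a dish of sterile water.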